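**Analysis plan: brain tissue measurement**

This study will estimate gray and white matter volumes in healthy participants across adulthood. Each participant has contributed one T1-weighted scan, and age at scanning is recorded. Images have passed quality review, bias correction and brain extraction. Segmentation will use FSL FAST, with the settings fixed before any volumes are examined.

We will first segment all scans without priors. Standard MNI priors will be excluded even from initialization, because they can introduce a common bias that persists in cohort averages. Within each age decade, we will warp the inspected partial volume maps to an iteratively built template and average them by tissue. These priors will be registered to each participant and used for both initialization and final classification (`-A`, `-a`, `-P`). Because supporting evidence is sparse, especially at older ages, we will verify each tissue's overlap and volume against held-out manual labels.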